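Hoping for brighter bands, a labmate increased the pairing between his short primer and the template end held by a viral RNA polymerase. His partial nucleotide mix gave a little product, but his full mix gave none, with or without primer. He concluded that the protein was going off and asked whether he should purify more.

Such gels can arise when a polymerase holds its template rigidly and the primer pairs beyond the base in the incoming nucleotide site (+1). The primer works weakly until the NTP matching that base is supplied and, probably, outcompetes it. No unprimed product need appear.

Before repurifying, he should end the primer opposite the +1 base or, without a structure, compare two and three matches. The evidence comes from one enzyme, so he should test each primer without that NTP, with it, and with all four, keeping one whose product survives.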